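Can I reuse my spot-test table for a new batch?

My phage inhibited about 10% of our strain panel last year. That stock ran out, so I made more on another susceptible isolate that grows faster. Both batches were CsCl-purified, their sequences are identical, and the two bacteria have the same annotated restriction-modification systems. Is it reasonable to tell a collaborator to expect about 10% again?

Best answer: No. Changing the producing strain can move spot-test coverage severalfold, even from around 10% to 70%. Your checks cannot exclude this. The suspected cause, host-dependent DNA methylation, survives purification, escapes ordinary sequencing and cannot be read from gene annotations.

How often large shifts happen is poorly known, and yours might not move. Regrow some phage on the original host, then spot both stocks across the panel at equal titre in triplicate. Until then, tell your collaborator that the new batch could have a very different range.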